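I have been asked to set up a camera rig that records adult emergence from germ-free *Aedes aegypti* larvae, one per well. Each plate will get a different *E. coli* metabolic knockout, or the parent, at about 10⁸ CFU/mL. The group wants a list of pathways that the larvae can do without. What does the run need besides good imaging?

It needs a second dose. Fatty acid degradation mutants look like the parent at 10⁸ CFU/mL, yet give fewer adults from a small inoculum, even with normal growth and colonisation. If that is because all those added cells supply the missing metabolites, sharper images won't help much, and other knockouts could slip through too. I'll run mutants and parent at about 10³ as well, plate the inocula, and count bacteria in water and larvae. A pathway goes on my list only if its low-dose confidence interval also rules out a meaningful loss of adults.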